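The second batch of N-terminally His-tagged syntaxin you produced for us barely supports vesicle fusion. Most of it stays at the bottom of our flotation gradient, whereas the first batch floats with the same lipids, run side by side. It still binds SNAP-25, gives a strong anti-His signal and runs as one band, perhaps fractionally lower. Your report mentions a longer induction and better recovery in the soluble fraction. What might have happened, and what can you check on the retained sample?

The likeliest explanation is that this batch has lost its C-terminal transmembrane anchor through proteolysis during the longer induction. The clipped protein would keep its N-terminal His tag and SNAP-25 binding, but would be more soluble, run slightly lower and fail to float or support fusion. The better soluble recovery may therefore have been a warning sign.

We can test this by intact mass spectrometry on the retained sample, alongside the first batch. Losing the anchor would remove roughly 2.5 to 3 kDa, and the exact mass should locate the cut. A Tris-tricine gel and Triton X-114 partitioning would give a quick cross-check, as clipped protein should favour the aqueous phase. If it is short, we should also sequence the plasmid to exclude a premature stop.

If the mass is correct, the next suspects are aggregation or a detergent difference that prevented reconstitution, which we can check by size exclusion and against the batch records.

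Please set this batch aside, since adding more will not compensate and anchorless syntaxin can inhibit fusion by sequestering SNAP-25. For a replacement, we would return to the shorter induction, work cold with protease inhibitors, and purify from the washed membrane fraction in detergent, confirming mass and flotation before shipping. If clipping persists, a C-terminal tag would let us select for full-length protein.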